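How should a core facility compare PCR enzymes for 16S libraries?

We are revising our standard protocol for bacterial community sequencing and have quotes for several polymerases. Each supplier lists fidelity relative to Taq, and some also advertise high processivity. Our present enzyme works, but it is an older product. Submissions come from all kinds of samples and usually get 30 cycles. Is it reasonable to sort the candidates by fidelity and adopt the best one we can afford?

No, because that sorts them by the artefact you can most easily repair. Fidelity concerns misincorporated bases, which denoising cuts about tenfold, leaving small absolute differences between enzymes. Mixed templates also produce chimeras, when partly extended products anneal to related sequences and are completed. Detection software lets many through, and an enzyme with half the base errors can make close to ten times as many.

A useful comparison goes like this.

1. Draw up a shortlist that includes your current enzyme. For V4, AccuPrime and KAPA HiFi are sensible starting points for low chimera formation, while Q5 and Phusion may make considerably more. Watch for weak yield and primer dimers with KAPA.
2. Prepare and sequence libraries from a mock community of known sequences and from representative submissions. Test each enzyme at 30 cycles and at lower settings, such as 25 and 20.
3. Measure chimeras directly in the mock, which is the decisive step. Build every two-parent chimera of the references, and mark each read whose best chimera match has at least three fewer differences than its best single-reference match. Divide marked reads by total reads and multiply by 100.
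4. Set the marked reads aside and work out the base error rate of the rest, both raw and denoised.
5. Give the complete mock read set to your routine caller and note what proportion of marked reads it catches. Its removal percentage alone cannot distinguish a clean library from weak detection.
6. Adopt the enzyme with the best balance of chimeras, denoised errors and usable yield. Both artefacts rise with cycling, so specify the lowest cycle number that supplies enough library.
7. Record a fresh quality baseline for the revised protocol.

Treat the shortlist as provisional. It rests on limited evidence that does not separate enzymes from their buffers and programmes, and it does not extend to other formulations sold under the same brand.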